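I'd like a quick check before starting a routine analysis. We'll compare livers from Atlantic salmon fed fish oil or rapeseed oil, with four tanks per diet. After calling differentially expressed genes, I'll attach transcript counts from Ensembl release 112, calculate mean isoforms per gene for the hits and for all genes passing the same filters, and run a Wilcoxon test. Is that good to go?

Best answer: Averaging assumes that each number is a measurement, whereas a number inherited from a pipeline may only mark the point where recording stopped. Such a value is a lower bound. Treating it as exact drags the average down, most strongly in whichever group hides the most beyond it.

In your release, salmon genes have no more than ten annotated transcripts. A technical cap is the likely cause, but it hasn't been confirmed. For illustration, if a tenth of your hits sat at ten and each lacked four isoforms, their mean would be 0.4 too low. You can look up the fraction, but not the number missing. If the background lost less, you could overlook a real enrichment among diet-responsive genes.

So amend the plan to treat ten as "at least ten". Make a frequency table from the full annotation to see the endpoint, and state how much of each set sits there. Take those genes out of both hits and background before averaging, though they stay in the differential expression analysis. The new means describe only the remaining genes and aren't corrected estimates.

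Finally, make your Wilcoxon a permutation test stratified by expression. Run it with the tens excluded and again with them sharing the top rank, and report any disagreement as dependence on uncertain counts.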